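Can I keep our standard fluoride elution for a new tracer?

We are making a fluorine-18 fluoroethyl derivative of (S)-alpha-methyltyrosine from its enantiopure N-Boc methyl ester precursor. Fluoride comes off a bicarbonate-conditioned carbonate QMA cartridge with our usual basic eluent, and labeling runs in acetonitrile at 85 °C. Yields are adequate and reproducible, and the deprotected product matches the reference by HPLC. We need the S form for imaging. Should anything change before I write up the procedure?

You can keep your procedure. Hot, basic labeling threatens configuration when the stereocenter next to the ester carries a hydrogen. Base removes that proton to give a planar enolate, which can be reprotonated from either face. Ordinary Boc amino acid methyl esters can become nearly racemic that way, even with tosylate elution, and are better replaced by N-trityl tert-butyl esters.

Your compound is an alpha-methyl amino acid. Its stereocenter has a methyl group where that hydrogen would be, so it cannot enolize, and the substitution on the side chain does not touch it. The product should retain the enantiomeric purity of the precursor.

There is consequently no stereochemical reason to buy a different precursor, change the eluent, or drop the bicarbonate conditioning. Choose those on yield, reliability, and ease of deprotection, which already seem satisfactory. Write up the conditions you have, file the precursor's certificate, and complete your normal validation of identity, chemical and radiochemical purity, molar activity, and residual solvents, including whatever chiral confirmation your site routinely requires.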